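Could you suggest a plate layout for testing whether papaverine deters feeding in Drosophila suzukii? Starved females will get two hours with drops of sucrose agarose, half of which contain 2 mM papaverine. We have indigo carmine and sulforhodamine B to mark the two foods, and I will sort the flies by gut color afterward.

Put sulforhodamine B (0.5 mg/mL) in the papaverine drops and indigo carmine (0.25 mg/mL) in the plain drops on every plate. Alternate positions, but skip the customary dye swap. Papaverine makes indigo carmine less visible over time, so females eating blue papaverine food can look unfed, or purely red if they ate both foods. That exaggerates deterrence and understates how many fed. Measure dye preference separately with red against blue sucrose. The evidence for fading is only qualitative, so compare dyed food with and without papaverine after your full storage and feeding time.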